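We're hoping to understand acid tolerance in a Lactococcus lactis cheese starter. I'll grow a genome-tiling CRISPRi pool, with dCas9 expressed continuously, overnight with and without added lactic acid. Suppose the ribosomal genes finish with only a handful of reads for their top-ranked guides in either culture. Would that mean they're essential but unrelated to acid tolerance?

Most people would add a pseudocount and report no acid effect, but near-empty counts cannot show that. In S. aureus RN4220 antibiotic screens, such dropout hides phenotypes that milder template-strand guides reveal. Whether that extends to Lactococcus in acid needs checking.

Split counts by strand. Keep coding-strand scores except where both arms fall below 10 reads, and there score template-strand guides separately against intergenic guides, treating flat results as inconclusive. Fewer doublings in acid could mimic protection, so test enriched guides by colony counts with and without acid, beside a non-targeting control.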